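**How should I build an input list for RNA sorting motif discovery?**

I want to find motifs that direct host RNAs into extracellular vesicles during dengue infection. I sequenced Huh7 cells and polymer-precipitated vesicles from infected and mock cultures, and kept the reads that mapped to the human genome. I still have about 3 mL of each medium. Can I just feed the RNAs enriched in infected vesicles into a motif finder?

I would remake the vesicle libraries first. Your infected pellets also contained dengue virions, so a motif could reflect association with virus particles. Human-only mapping cannot tell which particle carried a human RNA.

Exploit the fact that flavivirus virions are more easily disrupted by heat than vesicles. Clarify all remaining media, including mock (5,000 × g, 1 hour, 4°C). **Add RNase A to 1 U/mL, then incubate at 56°C for 1 hour**, keeping detergent out. Skipping the enzyme leaves residual viral RNA. Remove denatured protein (3,000 × g, 15 minutes, 4°C), precipitate the supernatant with ExoQuick-TC, aspirate completely and lyse in strong denaturant.

This is borrowed from West Nile work, so test expendable dengue medium under your normal containment. Compare no treatment, heat only and heat with RNase. The last pellet should lose both plaques and viral RT-PCR signal while retaining intact, RNA-containing vesicles. Selective cargo loss could bias motifs too, so check several host RNAs in mock with and without treatment. Then build your list from the new libraries.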